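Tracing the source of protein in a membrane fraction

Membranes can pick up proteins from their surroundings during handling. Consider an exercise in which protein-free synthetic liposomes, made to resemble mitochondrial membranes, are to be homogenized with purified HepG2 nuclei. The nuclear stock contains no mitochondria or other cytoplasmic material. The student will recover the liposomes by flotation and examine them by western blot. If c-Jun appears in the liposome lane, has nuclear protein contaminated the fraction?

It has. A c-Jun or Jun-D band fails as evidence of nuclear contamination when a fraction contains mitochondria from cells such as HepG2, because those organelles carry their own pool of both proteins. Such fractions are judged with histone H3. This mixture, however, contains no mitochondria, and the liposomes begin without any protein. The nuclei are the only possible source of c-Jun, so the ordinary reading holds. The student should record the liposome fraction as contaminated with nuclear protein.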